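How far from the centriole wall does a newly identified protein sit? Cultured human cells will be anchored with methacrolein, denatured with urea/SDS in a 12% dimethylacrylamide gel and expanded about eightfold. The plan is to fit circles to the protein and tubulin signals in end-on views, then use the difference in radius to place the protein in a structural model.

That difference carries the centriole's own expansion factor, C. A true offset d, divided by gel factor G after uniform local expansion, reads as d × C/G.

For tubulin rings in some human cells so prepared, hours of anchoring give C near five, so C/G is about 5/8. C peaks after separate anchoring in 0.1% methacrolein at 37 °C for 7–10 minutes, and also depends on denaturation.

Estimate C as the expanded distal acetylated-tubulin diameter divided by 193 nm. Anchor for eight minutes, and map the protein once C matches G.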